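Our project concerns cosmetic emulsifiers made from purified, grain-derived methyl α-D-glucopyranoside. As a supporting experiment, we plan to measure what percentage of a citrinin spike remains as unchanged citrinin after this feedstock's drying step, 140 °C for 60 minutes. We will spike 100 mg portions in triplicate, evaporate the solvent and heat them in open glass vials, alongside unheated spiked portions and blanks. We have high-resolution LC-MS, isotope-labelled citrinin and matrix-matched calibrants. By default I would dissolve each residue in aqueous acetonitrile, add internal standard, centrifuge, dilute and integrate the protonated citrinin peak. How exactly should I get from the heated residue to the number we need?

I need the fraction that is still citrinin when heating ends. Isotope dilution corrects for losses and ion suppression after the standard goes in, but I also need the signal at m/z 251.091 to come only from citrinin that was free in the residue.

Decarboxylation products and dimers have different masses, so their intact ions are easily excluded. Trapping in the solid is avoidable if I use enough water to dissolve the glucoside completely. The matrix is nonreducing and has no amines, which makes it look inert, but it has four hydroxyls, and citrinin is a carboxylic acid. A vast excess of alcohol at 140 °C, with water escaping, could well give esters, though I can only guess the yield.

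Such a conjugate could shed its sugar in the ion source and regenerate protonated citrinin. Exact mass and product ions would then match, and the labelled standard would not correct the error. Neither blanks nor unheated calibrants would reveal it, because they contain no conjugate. But would that signal fall in the peak I integrate? Source fragmentation happens after the column, so a fragment appears at the retention time of the molecule it came from. A conjugate carrying a sugar with three free hydroxyls should run quite differently from citrinin on an acidified reversed-phase gradient, and the label marks where free citrinin elutes in every injection. Hydrolysis back to parent should be slight in a prompt, room-temperature workup. Anything attached to the glucoside therefore counts as lost, which is correct for my question, and I need not identify it. The glucoside is also the actual feedstock, so survival in it is the number the project needs.

I will keep the default. I will dissolve each whole residue in its vial in water-rich acetonitrile, add labelled standard, centrifuge, dilute and inject. Then I will integrate m/z 251.091 at the label's retention time and convert the area ratio to an amount with the matrix-matched calibrants. The result is 100 times the blank-corrected heated mean over the unheated mean, with uncertainty from both triplicates.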